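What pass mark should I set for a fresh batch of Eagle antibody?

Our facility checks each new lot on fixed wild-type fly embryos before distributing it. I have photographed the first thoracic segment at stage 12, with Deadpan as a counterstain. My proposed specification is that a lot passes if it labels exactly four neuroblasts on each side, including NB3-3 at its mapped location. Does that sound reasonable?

Best answer: The pattern reflects which neuroblasts delaminate, and by stage 12 the thorax has produced five Eagle-positive ones per hemisegment, while the abdomen has four. Your specification would therefore reject good antibody. Expect five, and verify them by co-staining for Msh and Engrailed. Among the Engrailed-negative cells, the one at the supposed NB3-3 location should contain Msh and is tentatively named NB3-4. True NB3-3 is the Msh-negative cell just lateral to it. The detection rate for all five is uncertain, so base your pass mark on embryos stained with a trusted lot.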